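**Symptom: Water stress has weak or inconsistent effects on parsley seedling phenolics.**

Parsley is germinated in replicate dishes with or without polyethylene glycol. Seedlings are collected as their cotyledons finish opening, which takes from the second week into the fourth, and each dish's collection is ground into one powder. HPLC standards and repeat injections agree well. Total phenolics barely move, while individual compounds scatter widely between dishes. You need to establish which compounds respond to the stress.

Most people first add more dishes or tighten the definition of harvest stage. Neither fixes a sample that blends fast and slow seedlings. Plants reaching one stage a week apart may differ chemically more than stressed and unstressed plants do, and only one group may respond. Stress can also alter the blend by delaying germination. Steady totals are no reassurance, because opposing differences can cancel.

**Remedy:** Repeat the run with early and late harvest windows, chosen from a preliminary germination of about 200 seeds. Pick daily at the same stage. Count, freeze-dry, weigh and extract each dish's two cohorts separately.

For each compound, fit treatment, cohort and their interaction, with dish as a random effect. Judge the stress within each cohort, and report each cohort's share of dry mass. For a whole-dish figure, weight the two concentrations by those shares. Recalculate with the control's shares to see how much the altered blend contributes.

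**Limits:** The supporting evidence is thin and comes from melon under salt. If a parsley pilot shows similar profiles and responses in both cohorts, resume combining them and look elsewhere for the scatter.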